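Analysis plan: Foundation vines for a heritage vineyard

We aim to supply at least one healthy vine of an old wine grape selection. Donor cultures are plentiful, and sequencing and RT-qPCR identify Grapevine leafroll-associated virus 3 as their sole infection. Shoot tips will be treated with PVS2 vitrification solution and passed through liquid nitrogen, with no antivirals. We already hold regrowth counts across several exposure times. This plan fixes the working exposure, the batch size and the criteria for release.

We will select the exposure that gives the highest proportion of organized shoots after freezing.

That choice would be doubtful for a hard-to-remove virus like Potato virus S, where conditions that preserve the meristem probably preserve infected cells beside it. Such cases can call for exposure so long that regrowth drops to around 3–5%. Our donors, however, carry only a phloem-limited virus. The vascular tissue it occupies dies during freezing at ordinary exposures, so we have no reason to give up regrowth.

The clean yield per tip, y, will be the regrowth fraction multiplied by the fraction of regenerants that are clean. The batch needed for a 95% chance of at least one clean vine is ln(0.05)/ln(1−y). Planning assumptions of 40% regrowth and half clean give 14 tips, and we will freeze 40 to allow for error in those assumptions.

Each regenerant will undergo RT-qPCR after three months. A vine will be released only if it is negative then and again after three months in the greenhouse.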